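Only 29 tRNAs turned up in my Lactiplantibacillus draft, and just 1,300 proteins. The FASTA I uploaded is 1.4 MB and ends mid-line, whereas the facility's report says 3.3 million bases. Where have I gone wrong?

Your FASTA is almost certainly truncated, probably by an interrupted download or upload. An uncompressed FASTA takes about one byte per base, so yours should be roughly 3.3 to 3.4 MB. You have about 42% of that, which fits 1,300 proteins out of an expected 3,000 or so.

1. Download the assembly again from the facility, and compare its checksum with theirs if they supply one. If it comes compressed, test it with gzip -t before unpacking.
2. Run seqkit stats on it, and check that the total length and contig count match the report.
3. Upload that copy, confirm that the annotation service reports the same total length, and rerun. Expect around 3,000 proteins and roughly 60 to 75 tRNAs, or somewhat fewer tRNAs in a short-read draft because repeated copies collapse.

If the fresh download is also 1.4 MB, check your free disk space and try another browser or curl. If it still stops at the same place, the facility's copy is probably truncated, so ask them to export it again with an MD5 checksum. Nothing here suggests that you need to resequence.

Discard any results from the short file, especially conclusions about genes being absent.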